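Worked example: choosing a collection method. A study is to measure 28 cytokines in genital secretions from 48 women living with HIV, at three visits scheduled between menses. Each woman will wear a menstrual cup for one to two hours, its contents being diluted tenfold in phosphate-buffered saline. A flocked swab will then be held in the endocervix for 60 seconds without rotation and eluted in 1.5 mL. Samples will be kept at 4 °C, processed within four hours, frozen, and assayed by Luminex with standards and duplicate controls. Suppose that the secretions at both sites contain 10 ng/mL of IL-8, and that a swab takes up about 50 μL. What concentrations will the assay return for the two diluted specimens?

We start with 10,000 pg/mL at both sites and follow the dilutions. The cup contents are diluted tenfold, giving 1,000 pg/mL. The swab carries 50 μL, containing 500 pg, into a total of 1.55 mL. That is a 31-fold dilution, giving about 320 pg/mL.

Now we ask what else differs. The standards are in a clean diluent, whereas our specimens contain mucus at two different dilutions, so matrix interference need not cancel and the kit controls would not reveal it. The swab may also retain some IL-8, a loss the cup specimen does not share. However, both specimens are mostly buffer, flocked swabs release fluid well, and IL-8 is far above the detection limit. We might roughly expect errors of tens of percent, whereas erasing the gap would take a threefold bias against the cup. Swab retention would only widen it.

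We should therefore expect about 1,000 pg/mL from the cup and about 320 pg/mL from the swab, perhaps slightly less with incomplete recovery. The threefold difference comes from dilution and does not show that the cup collects richer secretions. Multiplying by 10 and 31 respectively returns both to about 10 ng/mL.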